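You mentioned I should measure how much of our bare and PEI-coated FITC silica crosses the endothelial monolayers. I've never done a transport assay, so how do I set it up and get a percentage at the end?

Grow the cells on Transwell inserts, add particles above and measure the fluorescence appearing below. Start with 12-well inserts with 3 µm pores, since 0.4 µm membranes can trap particles. Confirm the barrier with electrical resistance or a red fluorescent dextran, before and after exposure, because PEI can make it leaky.

Using phenol red-free medium, put 0.5 mL of particles at 25 to 50 µg/mL on top and 1.5 mL of medium below. Run triplicates, plus cell-free inserts for each particle type and particle-free blanks. At 1, 2, 4 and 24 hours, mix the lower chamber gently, remove 100 µL and replace it with fresh medium.

Make separate standard curves from each dosing suspension in the same medium, as PEI can dim FITC silica severalfold or more. So that small amounts aren't missed, bring samples, standards and blanks to 1 M NaOH and rock overnight in the dark. This dissolves the silica and frees the dye into alkali, where it is bright. Read in a black plate at about 490 nm excitation and 520 nm emission. Concentration is the blank-subtracted signal divided by the matching curve's slope.

The mass transported is the lower concentration times 1.5 mL, plus the mass removed in earlier samples. Divide by the mass added and multiply by 100, so 0.5 µg from 25 µg is 2%. Expect a few percent or less, and report the cell-free value alongside.

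Finally, spin down a final sample before adding NaOH, then treat and read the supernatant the same way. Any fluorescence remaining is probably released dye, which crosses easily and should be subtracted.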